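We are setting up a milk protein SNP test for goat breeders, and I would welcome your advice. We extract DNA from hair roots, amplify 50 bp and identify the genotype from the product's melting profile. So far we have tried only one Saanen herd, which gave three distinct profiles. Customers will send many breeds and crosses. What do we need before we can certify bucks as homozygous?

You need to show that a heterozygous buck cannot readily pass as homozygous. Other breeds may differ from your herd under a primer, and even a difference at its 5' end can put that chromosome behind in PCR. With allele fraction p, the heteroduplex share is 2p(1-p), so a 90:10 product has 18% instead of 50%. Much of the early shoulder disappears, and the profile drifts toward the matching allele's homozygote. One herd cannot exclude this.

1. Gather and align sequences from your customers' breeds. Check every base under both primers, move off any variable positions, and keep alternative designs ready.
2. Test roughly 24 unrelated goats across those breeds, reviewing derivative plots alongside normalised ones.
3. Count the profiles. Allow up to two for homozygotes, commonly 0.6 to 2 °C apart but possibly overlapping at an A/T or G/C SNP. Heterozygotes should share just one, so treat a second as a warning.
4. Set up questionable animals again to eliminate pipetting faults. Issue no certificate while a profile remains unexplained.
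5. Amplify and sequence about 500 bp centred on the SNP from a questionable heterozygote, a clear heterozygote and a homozygote. Read both primer sites. Only primers lying farther out will expose them, because the test primers replace the goat's sequence with their own.
6. Withdraw the test if either site is polymorphic. As you need this particular SNP, report from sequencing until a moved primer has passed the same validation.
7. Before launch, run replicates and sequence representatives of every profile. Apparent homozygotes matter most to you, since a wholly missed allele gives no visible warning. Recheck for each new breed.

Mismatches near the 3' end are expected to be worse. Little direct evidence shows how often 5' mismatches matter, so judge your test by its agreement with sequencing.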